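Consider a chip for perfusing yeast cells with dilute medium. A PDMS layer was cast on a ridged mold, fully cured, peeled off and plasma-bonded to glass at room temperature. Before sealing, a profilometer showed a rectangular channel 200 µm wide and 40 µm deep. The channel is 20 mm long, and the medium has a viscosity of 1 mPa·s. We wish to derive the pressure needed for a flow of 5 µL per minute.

Balancing pressure against viscous drag between plates gives a parabolic velocity profile. Integrating over height h and width w gives flow Q = wh³ΔP/(12μL), for viscosity μ and length L. Including sidewall drag yields ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)].

Here h means the sealed height. Water-softening poly(vinyl acetate)/cellulose nanocrystal channels lose half or more of it during soaking and thermal bonding unless first heat-pressed on their mold. This chip, however, is cured PDMS sealed by plasma, which preserves these dimensions. We therefore use the measured 40 µm directly and obtain about 1.8 kPa.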